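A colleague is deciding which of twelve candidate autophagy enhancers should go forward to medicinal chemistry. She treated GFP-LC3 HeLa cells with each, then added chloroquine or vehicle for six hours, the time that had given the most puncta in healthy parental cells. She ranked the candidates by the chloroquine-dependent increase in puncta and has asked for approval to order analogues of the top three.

Puncta added by a lysosomal inhibitor can include aggregates and nonautophagic membranes, so this ranking may partly reward side effects. Before ordering, run a chloroquine and vehicle time course, with each candidate, in parental cells and matched FIP200 knockouts expressing the same reporter. Calculate drug minus vehicle counts. Reproducible parental accumulation, with lysosomes impaired, gives the shortest acceptable exposure. The first response in the autophagy-null cells gives the longest, even if inhibition is unfinished. Rank again at one time within every candidate's limits, changing the dose or inhibitor if none exists.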